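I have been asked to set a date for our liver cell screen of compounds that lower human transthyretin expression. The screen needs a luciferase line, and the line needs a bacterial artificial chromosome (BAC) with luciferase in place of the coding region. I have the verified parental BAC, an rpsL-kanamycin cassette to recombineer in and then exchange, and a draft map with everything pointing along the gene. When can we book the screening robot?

The date depends on recovering a stable intermediate, so I need to redraw that map. The cassette has its own promoter and is later removed, but the BAC must first propagate in E. coli while carrying it. At transthyretin, pointing it along the gene has failed, whereas reversing it works. A schedule based on ordinary recombineering efficiency could leave me with nothing to transfect.

My forward primer will be the 50 sense bases before the start codon, followed by the reverse complement of the cassette's last 24 bases, at its kanamycin end. My reverse primer will be the reverse complement of the 50 bases after the stop codon, followed by the cassette's first 24.

I will check both junctions and the digest, retransform, and confirm the digest and streptomycin sensitivity after regrowth. Only then will I offer a provisional date. Luciferase itself must still point along the gene.

The evidence covers only this locus, so for any counterscreen gene without a precedent I will build both orientations.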